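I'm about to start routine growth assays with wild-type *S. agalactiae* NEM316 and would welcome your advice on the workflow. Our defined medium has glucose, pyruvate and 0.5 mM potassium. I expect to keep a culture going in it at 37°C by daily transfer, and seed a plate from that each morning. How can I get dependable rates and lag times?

Each curve comes from whatever population your transfers have selected, and this medium enriches mutants of the fatty acid repressor gene *fabT* within three cultures, even when growth looks ordinary.

Sequence *fabT* from whole cultures after one and three transfers, alongside your stock and matched Todd Hewitt cultures. Should the stock or broth contain mutants, return to a verified colony. If only defined medium does, first try replacing the running culture with fresh Todd Hewitt precultures, washed twice just before plate setup. Save some of each inoculum, and compare its trace with the finished wells.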